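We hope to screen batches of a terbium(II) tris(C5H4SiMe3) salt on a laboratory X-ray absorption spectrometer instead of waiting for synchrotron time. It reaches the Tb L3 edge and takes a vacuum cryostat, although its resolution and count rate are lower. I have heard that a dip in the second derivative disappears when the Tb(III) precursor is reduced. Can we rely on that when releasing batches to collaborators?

A quick verdict from the white line would have you throwing away good batches. Terbium's new electron goes into 5d, shifting the peak down by 1 eV or less, far short of the 7–8 eV for 4f.

The dip, 2–3 eV below the peak, does distinguish the two states in this compound. It is a useful qualitative test, though too blunt to certify purity, and your instrument might blur it away.

Begin with precursor, product and an equal mixture, sharing one calibration foil, at 8–100 K under vacuum with unfocused illumination. Apply the same grid and smoothing to every derivative. You need a reproducible dip in the precursor and a weaker one in the mixture before its absence means anything. Then check approximate survival by UV-vis before and after scanning, excluding air. Lastly, air-expose a scanned portion and seek the slight rise to the Tb(III) energy.

If your spectrometer resolves these changes, release batches passing all three tests as largely Tb(II). Otherwise, book the synchrotron.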